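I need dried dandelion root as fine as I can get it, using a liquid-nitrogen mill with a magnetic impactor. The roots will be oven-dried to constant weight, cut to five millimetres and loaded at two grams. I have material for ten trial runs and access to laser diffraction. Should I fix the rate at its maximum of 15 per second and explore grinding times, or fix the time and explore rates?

**Best answer:** People often worry about residual water making root powder pasty, but drying to constant weight covers that.

Your first option assumes that the strongest setting is the most productive. Wherever a treatment both creates a result and undermines it, returns rise and then fall, and testing only the extreme hides the peak. Some bacteria, for instance, yield many mutants after a little ultraviolet light and hardly any after a lot, probably because of excessive killing.

For you, the dose is the impactor rate. A time series at 15 could level off convincingly, and you would accept a coarse powder as the best available. With dried root, size can stick around 30 µm at that rate, and even grow with prolonged milling, while 10 per second gives about 15 µm. Incomplete strokes and clumping are possible explanations, both untested, and your optimum may differ.

Explore rates first, since the finest powder can come from the middle of the range and time won't compensate for missing it. Spend four runs on 8, 10, 12 and 15, each with five minutes of precooling and four 3-minute cycles separated by a minute's cooling. Rank them by surface-weighted mean diameter. Use three more to repeat the winner and its neighbours, and the last three to try 2-, 4- and 5-minute cycles at the confirmed rate.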